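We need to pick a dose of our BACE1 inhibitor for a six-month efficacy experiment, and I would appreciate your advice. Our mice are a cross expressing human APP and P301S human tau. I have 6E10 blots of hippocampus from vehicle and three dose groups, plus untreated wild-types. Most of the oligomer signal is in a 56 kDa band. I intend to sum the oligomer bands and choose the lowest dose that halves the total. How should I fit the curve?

Normally you would count every oligomer-sized band missing from wild-type, but those mice lack human tau as well as human APP. Tau-only brain can show a roughly 55 kDa 6E10 band, which could make an effective dose look weak. The evidence is preliminary, so check before fitting. Blot matched hippocampus from your tau-only parental line alongside, verifying equal or greater tau content. If the band appears there, omit it from your totals until tau depletion and Aβ end-specific antibodies establish its identity. Do not subtract that lane, because tau levels can differ.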